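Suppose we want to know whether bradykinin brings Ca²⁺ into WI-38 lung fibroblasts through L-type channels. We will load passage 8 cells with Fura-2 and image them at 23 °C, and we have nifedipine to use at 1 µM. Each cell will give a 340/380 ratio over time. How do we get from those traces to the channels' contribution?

Most people would preincubate with nifedipine, start recording, and compare the bradykinin response with a vehicle control. Consider what that subtraction contains.

Let B be the resting ratio and A the agonist increment. Control cells go from B to B + A. Treated cells go from B + D to B + D + A′, where D is the drug's own effect. Subtracting baselines leaves A − A′, and D vanishes from view. Yet a raised starting signal can change the next response, so A − A′ mixes channel block with the consequences of D. In WI-38 cells under these conditions D is positive, since 1 µM nifedipine alone raises the signal. It can mimic block or conceal it. The procedure follows from this.

1. To see D, you need B. Record two drug-free minutes, then add fresh, light-protected nifedipine for the full planned exposure and illumination.
2. To assign D to the drug, run matched vehicle on sister coverslips. Finish both with bradykinin to confirm responsiveness. If vehicle raises the ratio, fix the solvent or solution exchange first.
3. If only nifedipine raises it, drop the drug. Keep it only if it is silent alone and blocks depolarisation-evoked entry.
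4. Probe the channels through voltage. Try about 50 mM KCl replacing equimolar NaCl, as 20 mM evokes nothing in these cells and may depolarise too little.
5. If entry appears, test a structurally unrelated L-type blocker alone, then against potassium and bradykinin.
6. If none appears, examine other routes by Ca²⁺ removal and add-back, using 20 µM RN-1734 for TRPV4 and 20 µM BTP-2 for store-operated entry.

Is this sure to work? No. Stronger depolarisation with a second blocker is the first thing to try, but its performance in WI-38 cells is unproven. Nor does measuring D reveal its cause. Credit L-type channels only when a blocker with D = 0 reduces both responses.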